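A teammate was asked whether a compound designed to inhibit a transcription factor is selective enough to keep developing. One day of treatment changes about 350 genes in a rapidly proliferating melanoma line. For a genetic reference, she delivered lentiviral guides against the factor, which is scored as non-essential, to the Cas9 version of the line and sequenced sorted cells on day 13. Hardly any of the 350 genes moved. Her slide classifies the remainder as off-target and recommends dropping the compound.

Hold that recommendation, because it rests on a reference that may have lost its signal. Dividing knockout pools can respond strongly at days 3–5 yet resemble controls by about day 7, possibly through compensation or overgrowth by cells retaining function. Neither sorting nor a non-essential score prevents this. Real on-target drug effects would then be labelled off-target.

Rebuild the reference from a day 4 harvest; an essential factor would call for day 2. Because fading is not seen in every laboratory, check days 2, 3, 5 and 7 too, following frameshifts or protein loss. Use three guides and eight replicates, with time-matched non-targeting and safe-locus cutting controls. Take the earliest reproducible signature at FDR below 0.1 and absolute log2 fold change above 0.2.

Then correlate its fold changes with the compound's. Expect smaller genetic effects, since an r-fold change in a null fraction f appears as roughly 1 − f + fr. Disagreement with a sound early reference would justify concern about selectivity. Disagreement with day 13 alone cannot decide it.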